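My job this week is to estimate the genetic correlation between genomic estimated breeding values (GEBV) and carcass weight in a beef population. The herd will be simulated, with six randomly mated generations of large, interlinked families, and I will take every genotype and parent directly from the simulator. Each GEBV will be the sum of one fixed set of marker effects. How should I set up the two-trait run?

Does the GEBV need a free residual? In real beef cattle with imputed genotypes and recorded pedigrees, its estimated heritability can drop to around 0.4, possibly through data errors or weak family links. But my genotypes and parents are exact, and the families are well connected. This GEBV is purely additive and descends through the very pedigree I am fitting, so its expected heritability is 1. I will fix its residual variance near zero and the residual covariance at zero, run bivariate REML as usual, and report the genetic correlation.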